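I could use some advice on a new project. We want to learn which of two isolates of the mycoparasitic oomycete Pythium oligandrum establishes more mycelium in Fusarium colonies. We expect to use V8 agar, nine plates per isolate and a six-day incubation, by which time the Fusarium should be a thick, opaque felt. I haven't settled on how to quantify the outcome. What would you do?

I would start from the fact that your organism will be mingling with something you can't see through. In any such mixture, the portion on display may be a poor guide to the total, because extra material can sit lower down or crowd into the same space.

The felt could screen Pythium in this way, so mapping visible overgrowth risks underestimating it and overlooking the stronger isolate. This is established for Trichoderma, which can enter a colony along the agar or grow more densely at equal coverage. I can't promise that Pythium behaves likewise. Photographs set beside DNA counts should tell you whether coverage misses a difference, and vertical sections of spare plates should help locate it.

For the main measurement, harvest the entire Fusarium colony, with everything above it and the layer against the agar, but no Pythium from outside its edge. Weigh, freeze and homogenize each harvest, and extract a weighed portion. Use absolute qPCR with primers specific to P. oligandrum, making sure that the target's copy number matches between isolates and that Fusarium alone gives no signal. Calibrate with tenfold dilutions of a known standard, work back to copies per whole colony, and compare the log10 values with each plate as one replicate.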